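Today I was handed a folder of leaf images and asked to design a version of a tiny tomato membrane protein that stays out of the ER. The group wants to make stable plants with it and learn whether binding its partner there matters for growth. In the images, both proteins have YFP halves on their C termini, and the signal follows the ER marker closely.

If I rush into mutagenesis, I could spend months removing a location that the native protein never occupies. A fragment beside its membrane anchor might hide the real address and divert it to the ER, where it would still fluoresce nicely.

So I need to establish the starting location. My priority is to trade the halves between partners and put both versions against ER, Golgi, mitochondrial and plastid markers, with negative and single-color controls. I cannot pick a version by fragment weight. Even agreement would leave the same end covered, so I also need N-terminal fusions.

Dose is my third variable. I'll use OD600 0.1 per strain, look at living cells on day three, and then go up and down, scoring each version separately over three experiments. I'll view each protein alone with intact YFP too.

I don't know how likely diversion is, as the evidence is sparse. If another organelle appears, I'll mutate its suspected targeting signal while tagging the other end, and see whether that reproduces the loss. I want staining of untagged protein before we transform any tomatoes.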